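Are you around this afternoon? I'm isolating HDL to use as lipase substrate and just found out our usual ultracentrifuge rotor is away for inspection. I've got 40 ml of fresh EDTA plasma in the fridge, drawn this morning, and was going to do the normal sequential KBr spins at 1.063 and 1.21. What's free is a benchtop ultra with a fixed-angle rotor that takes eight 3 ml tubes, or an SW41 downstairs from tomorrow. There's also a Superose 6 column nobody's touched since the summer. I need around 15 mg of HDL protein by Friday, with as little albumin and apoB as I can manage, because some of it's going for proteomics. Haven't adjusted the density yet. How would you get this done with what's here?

Use the benchtop ultra and start today. Its short path makes spins quick, and 40 ml should give roughly 25 to 40 mg of HDL protein. These times assume about 100,000 rpm at 10°C, so check the rotor's speed and density limits and lengthen them if needed.

- Add 0.083 g KBr per ml of plasma to reach 1.063. Run two loads for about four hours each, the second overnight if necessary. Remove the top layer generously, since that is your apoB.
- Pool the bottoms and add 0.235 g KBr per ml to reach 1.21, checking by weighing 1 ml. Spin for six hours or overnight, in two loads if needed, and collect the top 0.5 ml per tube.
- Dilute the pooled HDL with 1.21 solution and respin. This wash does most to remove albumin.
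- Dialyse cold against three changes of PBS with 0.3 mM EDTA, or use desalting columns if Friday is close.

Meanwhile, clean and test the Superose 6. It won't conveniently handle the whole prep, but polishing 1 to 2 mg for proteomics will reduce residual LDL and albumin. Check fractions by SDS-PAGE before pooling.

Keep the SW41 as a fallback, since it needs about 24 hours for the first spin and 40 to 48 for the second.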